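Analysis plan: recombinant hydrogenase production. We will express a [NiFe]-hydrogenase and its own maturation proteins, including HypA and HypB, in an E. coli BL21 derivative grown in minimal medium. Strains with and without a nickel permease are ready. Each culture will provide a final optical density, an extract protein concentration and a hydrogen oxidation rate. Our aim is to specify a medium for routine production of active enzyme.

Nickel dose will be the primary variable. BL21 imports nickel poorly, but a borrowed concentration could cost activity because the best dose differs between systems for unknown reasons. Cupriavidus necator soluble hydrogenase in M9 autoinduction needs only 1 µM, even without a permease, and 25–100 µM adds nothing or lowers activity. Its IPTG-induced regulatory hydrogenase can improve up to 100 µM, even with a permease.

Each strain will receive 0, 0.3, 1, 5, 25, 100 and 500 µM NiCl2 in three independent cultures, with induction, harvest and lysis held constant. We will divide each rate by the protein assayed, plot this specific activity and growth against dose, and select the lowest dose that reaches the maximum within replicate scatter. The strains will be analyzed separately, since extra nickel cannot be assumed to substitute for a permease. If activity is poor throughout, we will revisit induction, harvest time and lysis.

Because findings are mixed across laboratories, whoever adopts the selected dose should confirm it in their own strain before scaling up.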